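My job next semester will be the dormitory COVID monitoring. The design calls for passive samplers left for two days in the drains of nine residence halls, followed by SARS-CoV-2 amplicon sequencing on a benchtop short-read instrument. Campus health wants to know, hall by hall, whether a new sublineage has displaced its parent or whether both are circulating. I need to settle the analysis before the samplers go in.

Most people would start with Freyja and its one root barcode per lineage. But that fit misallocates abundance between relatives even with plenty of reads, and it can show only the child when the parent is still common. I could end up announcing a replacement that hasn't happened.

I'll use WEPP. It places reads on a mutation-annotated tree, picks candidate genomes and fits their proportions. By default, it then folds anything under 0.5% into the nearest candidate, refits and searches around the survivors until the set settles, stopping by round ten. Lineage totals come last. On short-read mixtures of known composition, that means around fivefold less error.

The thing I must check is the tree, because both programs are blind to lineages it omits. If it turns out to be stale or lacks either label, I'll replace it before interpreting any zero. If it is complete, covers my collection dates and labels both parent and child, I'll run all nine halls and report WEPP's summed shares.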